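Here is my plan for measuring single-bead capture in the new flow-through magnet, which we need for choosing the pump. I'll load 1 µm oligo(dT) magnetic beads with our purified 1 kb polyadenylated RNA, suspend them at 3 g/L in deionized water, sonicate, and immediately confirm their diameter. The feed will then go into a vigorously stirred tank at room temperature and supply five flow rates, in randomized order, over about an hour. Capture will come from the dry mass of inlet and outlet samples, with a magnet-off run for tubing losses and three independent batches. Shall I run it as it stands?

Dry mass should be workable at 3 g/L, since 10 mL of feed gives 30 mg, although a nearly clear outlet will need larger samples. Stirring handles settling, and the magnet-off run accounts for beads left in the tubing.

The RNA is less secure. It is held by a short dT:A duplex, and low salt is how these beads are normally eluted. Deionized water plus sonication will probably release some, even at room temperature. That barely changes a bead's mass or magnetic moment, but it changes the surface, so I can't assume this feed behaves like loaded beads.

Will they still be single when they reach the magnet? At roughly a picogram each, there are about three billion per millilitre. Brownian motion alone brings each into contact with another on a timescale of a minute, and stirring adds collisions. Charge repulsion in pure water should prevent most from sticking, but long RNA and carried-over salt could allow bridging, and over an hour even a small sticking probability matters. A diameter measured straight after sonication cannot reveal this.

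Clusters would be captured preferentially, because magnetic force grows with their volume while drag grows roughly with their radius. Weighing would count them as efficiently captured single beads, and they could pass freely with the magnet off. Randomization would turn the drift into scatter while leaving the upward bias, and all three batches could share it. The pump chosen would then be too fast for single beads.

I wouldn't run it unchanged. I think some RNA loss is likely, while aggregation is uncertain but more damaging. I would first hold one batch in the stirred tank for the full hour, following size distribution and supernatant RNA, and adjust salt and bead concentration until both are stable, washing the weighed samples if salt is added. Then I would size the inlet at every flow rate, without resonication, and choose the pump only from runs fed with single beads.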